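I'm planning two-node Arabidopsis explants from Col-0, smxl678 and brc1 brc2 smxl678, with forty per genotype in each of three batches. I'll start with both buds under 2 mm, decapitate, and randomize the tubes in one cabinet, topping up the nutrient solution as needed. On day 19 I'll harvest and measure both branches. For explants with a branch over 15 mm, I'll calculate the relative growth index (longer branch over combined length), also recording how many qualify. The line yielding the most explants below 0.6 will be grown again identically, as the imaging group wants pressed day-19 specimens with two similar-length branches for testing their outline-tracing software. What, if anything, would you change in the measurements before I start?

The imaging group needs pressed day-19 specimens with two branches of similar length, and the screen measures branch lengths on day 19 under the conditions that will be repeated. The measurement is therefore very close to the product being requested.

Each explant starts with two buds under 2 mm, which limits any head start. In the cabinet, position or drying could affect growth, but randomization and topping up address both. Three batches, totaling 120 explants per genotype, should reveal a practically useful difference, and a near tie would mean that either line serves.

After decapitation, an explant may grow neither branch, one branch or both. Two dormant buds could give a misleadingly balanced index, but the 15 mm threshold excludes them. An index below 0.6 requires the shorter branch to exceed two thirds of the longer, so every success has two branches over 10 mm.

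Those branches might have grown together, or one might have started late and caught up as the other slowed. A single harvest cannot distinguish these histories, which would matter for a claim about bud competition. Here both histories supply the requested specimen, so daily measurements would add handling without improving the choice.

When lengths become a ranking, excluded explants could flatter a line that rarely grows but is balanced when it does. The plan avoids this by choosing the largest number of successes from equal starting numbers, and it also records how many qualify.

The chosen line is then regrown and pressed. Drying may shrink the branches slightly, but should affect a similar pair similarly, and overlap is mainly a matter of laying them out. Because the repeat uses the same age and conditions, the screen should predict its yield reasonably well, even if the winner does a little less well the second time.

I would change nothing in the measurements, and would regrow the line giving the most qualifying explants below 0.6. I am quite sure this design answers the practical question being asked.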